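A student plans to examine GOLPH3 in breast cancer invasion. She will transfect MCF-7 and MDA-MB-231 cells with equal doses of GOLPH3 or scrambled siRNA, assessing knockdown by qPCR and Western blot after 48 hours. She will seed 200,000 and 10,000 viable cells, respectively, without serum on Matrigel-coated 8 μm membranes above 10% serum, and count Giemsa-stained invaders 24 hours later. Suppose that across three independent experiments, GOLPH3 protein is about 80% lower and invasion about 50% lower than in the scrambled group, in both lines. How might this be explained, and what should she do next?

I first wonder whether transfection stress could make the cells less invasive. It can, but the scrambled group receives the same procedure and RNA dose, so that burden is shared and is unlikely to produce a twofold difference. A sequence-specific off-target effect would not be shared, and could recur in both lines, although with 80% protein depletion I think GOLPH3 loss is the likelier cause.

Then I ask whether these cells suit the assay. Matrigel chambers were designed around invasive tumour cells that cross matrix towards an attractant within about a day. MDA-MB-231 cells do this readily, whereas MCF-7 cells are cohesive and weakly invasive. Her twentyfold higher MCF-7 seeding allows for that, and each line is compared with its own control. A mere handful of invaders would make that ratio fragile, but a consistent halving across three experiments argues against counting noise. I just wouldn't compare absolute counts between lines.

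The assay also assumes that cell numbers stay similar, and GOLPH3 can support growth and survival. However, she seeds equal viable numbers within each line after knockdown. To explain the whole effect, controls would need a full extra doubling in 24 hours, starting without serum, or about half the knockdown cells would have to die. A modest contribution is much more plausible.

I would read this as evidence that GOLPH3 promotes invasion in both lines in vitro. It links Golgi membranes to actin through MYO18A and supports trafficking, so its loss could impair directional movement or protease secretion, with reduced AKT–mTOR signalling another possibility. Next she should confirm specificity with an independent siRNA or an siRNA-resistant rescue construct, counting viable cells in parallel over the same 24 hours. Uncoated inserts and a matrix degradation assay would then show whether the defect lies mainly in movement or in breaking through the matrix.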